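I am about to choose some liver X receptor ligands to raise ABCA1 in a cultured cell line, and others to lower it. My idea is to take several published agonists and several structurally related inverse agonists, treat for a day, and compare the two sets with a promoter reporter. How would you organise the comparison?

Let your cells assign the sets, because related ligands with one label can act oppositely. In CCF-STTG1 cells in stripped serum, the "inverse agonist" BE1218 partly activates an ABCA1 reporter that its analogues GSK2033 and SR9238 suppress.

Your line may differ, so begin by titrating each ligand in your medium. Calculate 100 × (ligand − vehicle)/(T0901317 maximum − vehicle) and note the sign, using SRC1 recruitment to LXRβ only as backing. Then measure ABCA1 mRNA and viability after 24 hours at working doses. If T0901317 induces and the cells survive, group by which way the transcript moves.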